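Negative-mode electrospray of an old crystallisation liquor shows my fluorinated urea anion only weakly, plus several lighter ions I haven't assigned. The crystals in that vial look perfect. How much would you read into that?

I wouldn't read much into it about the crystals yet. A liquor is depleted in whatever crystallised and enriched in everything else. However, a decomposition product can grow perfect crystals too, so test them directly.

I'd consider these explanations, in order:

1. The lighter ions are impurities or background, with salts suppressing your anion. Run a blank and a more dilute sample.
2. The urea is fragmenting in the source, typically into its amine and isocyanate halves. Fresh material will give the same ions, and lowering the cone voltage should reduce them.
3. The compound has decomposed on standing, in which case the ions will persist under gentle conditions and be absent from fresh material. Look for urea cleavage products. If your fluorine is an aryl CF3 ortho or para to NH, also look 23.998 below the parent, since base can hydrolyse that group to the carboxylic acid. Over weeks in wet solvent, a carboxylate salt may be basic enough by itself.

The quickest test is to pick a crystal, rinse it briefly in cold solvent, dissolve it fresh and run it beside the original solid. If both give the expected ion, carry on with diffraction. If the crystal gives the lighter ions instead, get accurate masses and proton and fluorine NMR, and check the liquor for fluoride. Should that confirm decomposition, regrow quickly and cold from fresh material in dry solvent, without excess acid or base.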